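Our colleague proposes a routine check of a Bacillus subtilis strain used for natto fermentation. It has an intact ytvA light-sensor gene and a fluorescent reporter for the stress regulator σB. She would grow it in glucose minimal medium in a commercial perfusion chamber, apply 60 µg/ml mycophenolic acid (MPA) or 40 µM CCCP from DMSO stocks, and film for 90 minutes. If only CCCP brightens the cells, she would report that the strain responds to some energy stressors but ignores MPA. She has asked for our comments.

The film is too short to support that conclusion. In YtvA-deficient B. subtilis growing in buffered, salt-free LB in a mother machine, another microfluidic device, MPA at this dose takes around three hours to reach half of a lasting signal. CCCP there reaches half its short-lived peak within 30 minutes. Her strain, medium and chamber all differ, so those times are not hers to assume. If a similar gap exists, however, she would stop with most of the MPA response still to come.

She should begin with a pilot.

1. Measure delivery with dye and start the clock when it reaches the cells.
2. Establish exponential growth without stressor.
3. Film both drugs and matched DMSO in parallel, every 10 minutes for 10 hours or more. Track elongation and a constantly expressed reporter.
4. Exclude dying or overcrowded lineages, then average the rest.
5. Score an early pulse at its top and a slow rise where it flattens. For the latter, first try the mean of four to six frames after (signal − baseline)/(maximum − baseline) remains above 0.9.
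6. If growth slows or the constant reporter brightens, correct for reduced dilution. Also test an rsbP deletion, which cuts energy-stress signalling to σB. A rise that survives the deletion comes from something else.

She asks, "How much can I trust that 0.9 rule, and what if my curve never settles?"

The rule is an unproven starting point. A curve that is still rising also passes 0.9 of its own highest value, so look for actual flattening. If there is none, extend the run. If the cells crowd or die first, report the whole curve and say that no plateau was reached. If both drugs give nothing, check dose and delivery. Book the overnight pilot and let its curves set your scoring times.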